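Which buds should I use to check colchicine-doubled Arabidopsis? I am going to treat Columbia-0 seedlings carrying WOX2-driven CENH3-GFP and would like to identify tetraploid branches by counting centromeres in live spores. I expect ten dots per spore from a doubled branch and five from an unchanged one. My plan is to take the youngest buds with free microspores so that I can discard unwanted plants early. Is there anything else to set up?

Use older buds. Newly released microspores, like meiocytes and tetrad spores, typically have a single green dot even in wild-type plants. It disappears at the mid-uninucleate stage, while your marker only shows up in late uninucleate spores. In the youngest buds, doubled and unchanged branches could both give you a count of one.

Not every lab gets the same result, so do a trial on your microscope. Image nontransgenic plants and untreated diploid reporter plants from tetrads to binucleate spores without changing the settings. Accept a stage if the nontransgenic spores have no dot and the reporter nuclei mostly have five, with none above five.

Then collect z-stacks through whole nuclei, scoring three replicates of at least 100 spores for each candidate branch. Compare distributions with the diploid. Counts run low, with around a seventh of normal haploid spores showing under five, so don't insist on exactly ten.

If late uninucleate spores pass, count those and keep the branches whose counts cluster at or somewhat below ten. If no stage passes, do spreads.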